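Slow electrical stimulation of rat brain slices is used to measure how far synapses can weaken. This ability emerges over hours after cutting, and takes longer in old tissue, for reasons still uncertain. Testing both ages at four hours therefore shows a deficit that has largely gone by six. Equal time on the clock does not ensure equal readiness.

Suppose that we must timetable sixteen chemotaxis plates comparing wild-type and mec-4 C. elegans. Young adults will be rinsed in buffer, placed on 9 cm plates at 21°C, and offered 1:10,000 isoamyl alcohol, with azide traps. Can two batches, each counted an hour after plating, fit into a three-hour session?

This timetable also assumes that two groups are ready together, and will record any lag as a weakness. The mutants correspond to the old slices, since rinsing makes them clump for about 15 minutes while wild type explores a fresh gradient. Their attraction will probably be understated, and replication would only repeat the error.

Slices can simply be tested later, but an odor gradient changes once laid down. Neither a later count nor omitting worms at the origin restores the missed exposure.

Plate both strains without odorant or azide, wait 15 minutes, and confirm dispersal. Add 1 µL each of odorant and solvent on opposite sides, then 1 µL of 1 M azide per spot 5 minutes afterwards. Leave every plate equally long, over 2 hours, and count only the two trapped groups. Book about four hours for one staggered batch, alternating strains.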